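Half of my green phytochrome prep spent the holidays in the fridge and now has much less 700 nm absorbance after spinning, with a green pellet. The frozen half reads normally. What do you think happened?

Most likely the refrigerated half aggregated over those weeks at 4 °C, and you spun the holoprotein out. The green pellet shows that chromophore went down with the protein, and the normal frozen half says the original prep was sound. Slow unfolding or cysteine oxidation is the likeliest trigger, followed by trace proteases or microbial growth.

A few quick checks will tell you whether the remainder is usable and what to change.

1. Compare full spectra of the supernatant and frozen stock after the same far-red illumination or dark adaptation, since different proportions of Pr and Pfr also change the 700 nm reading. If A280 and A700 fell together, you mainly lost soluble protein. If the red band fell relative to the band near 380 to 400 nm, some of the remaining protein is probably misfolded.

2. Run the supernatant, pellet and frozen stock on SDS-PAGE, with and without reducing agent. Full-length protein in the pellet supports simple aggregation, so store it more dilute and at least a pH unit from its pI. Larger bands that disappear on reduction indicate disulfides, for which 1 mM TCEP helps. Smaller fragments mean proteolysis, calling for inhibitors, 1 mM EDTA after any nickel step, and further purification.

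3. Look for microbes under a microscope if the sample smells or turns cloudy again. Discard it if contaminated, and sterile-filter future fridge stocks.

I'd use the frozen half for anything quantitative and discard the pellet, as refolding is rarely worth the effort. The supernatant is fine for pilot work if it is intact, photoconverts normally and gives the usual gel filtration peak, but remeasure its concentration.

Since freezing evidently suits this protein, flash-freeze future preps in single-use aliquots, store them dark at −80 °C, and keep only a few days' supply in the fridge. If the frozen half is in one tube, aliquot it at the next thaw.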